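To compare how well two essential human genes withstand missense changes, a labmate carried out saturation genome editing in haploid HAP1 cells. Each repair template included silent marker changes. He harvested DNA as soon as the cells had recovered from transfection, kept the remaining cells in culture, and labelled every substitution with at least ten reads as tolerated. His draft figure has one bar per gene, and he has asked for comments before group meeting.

These bars probably mix tolerated variants with defective ones that have yet to disappear. Edited cells can retain normal protein for a while, and the two genes need not exhaust that supply equally fast. Both bars could be too high by different amounts, and no standard correction exists.

He should sample the cultures now, then passage them in triplicate below confluence, retaining roughly 1,000 edited cells per variant. Doublings are the sum of log2(cells harvested/cells seeded). After 5, 10 and 15 doublings, he should sequence at comparable depth per variant, requiring the silent markers, and graph the fraction of edits that fall under his read threshold.

The bars should be redrawn at a single doubling count where both graphs have levelled off, as substitutions still present divided by substitutions designed. Fifteen doublings is only a first guess borrowed from sparse bacterial evidence, so he should continue if either graph is rising.

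He should also show how far each bar fell and flag dwindling survivors, which may be viable but slow.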